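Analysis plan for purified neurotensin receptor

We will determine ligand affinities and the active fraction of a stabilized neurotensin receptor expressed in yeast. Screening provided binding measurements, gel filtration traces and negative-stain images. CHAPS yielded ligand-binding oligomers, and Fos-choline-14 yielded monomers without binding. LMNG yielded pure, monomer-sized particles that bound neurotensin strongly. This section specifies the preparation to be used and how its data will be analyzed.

Binding and particle size report separate properties, so a detergent is suitable only when the same fractions pass both tests. When every detergent fails one test, Fos-choline-14 can be supplemented with 0.1% CHAPS, keeping Fos-choline-14 at least equal by weight to avoid oligomers. That approach is established only for MT1. Here LMNG already passes both tests, so we will use it without a second detergent.

We will retain the screening conditions for extraction, affinity purification and gel filtration, then pool the monomer peak. Each batch will be checked for purity and particle size.

Specific binding will be calculated as total minus nonspecific binding and fitted to B = Bmax × L / (Kd + L), where L is the free radioligand concentration. We will report the apparent active fraction as Bmax in pmol/mg times receptor mass in kDa, divided by one million, because monomers are not necessarily all functional. Affinities will be compared with those of the same construct in mammalian membranes. Detergent choice will be reopened only if larger batches lose binding or aggregate.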